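Can you have excellent data and still count things that never happened? People who sequence mitochondrial DNA from tumours can. They read each position thousands of times, yet some variants seen in a few percent of reads are systematic artifacts. Nobody knows their origin, but accept them all and the mutation count climbs. Any method that equates a difference with an event will collect whatever else produces differences.

Now let's try a prediction.

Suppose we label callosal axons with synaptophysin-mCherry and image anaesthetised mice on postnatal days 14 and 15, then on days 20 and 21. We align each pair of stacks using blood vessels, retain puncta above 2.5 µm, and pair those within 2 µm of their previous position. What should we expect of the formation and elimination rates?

Notice that we have defined an event as a failure to find a partner. Every survivor that we fail to recognise will be added to the real events, just as artifacts join real mutations. If a punctum shifts five micrometres, we record a death and a birth. So expect both rates to be too high, by an amount that hasn't been measured.

Sequencing can't tell you the next part. These puncta travel less as the animal matures, so the excess will probably be greater in the first pair of stacks. We could announce that turnover declines when only travel has.

And our size cutoff won't save us. Developing puncta, including large ones, move, split and merge within minutes, which is why daily matching overestimates their turnover. Take only net density change from those daily pairs. To learn what individual puncta do, film them at each age, one stack every 30 seconds for up to half an hour.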